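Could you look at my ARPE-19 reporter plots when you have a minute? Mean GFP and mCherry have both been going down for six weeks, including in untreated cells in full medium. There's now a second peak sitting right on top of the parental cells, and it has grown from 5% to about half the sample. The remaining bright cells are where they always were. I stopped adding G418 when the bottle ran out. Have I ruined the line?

Probably not. From your description, cells that have silenced or lost the reporter are taking over without G418. That pulls both means down, but the bright cells are unchanged, so you should be able to recover the line.

Freeze a couple of vials now, then choose a route:

- Thaw an early vial into G418 if you have one. This is the least work and also gives you younger cells.
- Otherwise, sort the double-positive cells, gating on the original bright peak. Collect a pool of 100,000 or more, since ARPE-19 cells can be awkward to clone.
- Without a sorter, restart G418 at your original selection dose, typically 400 to 800 µg/mL, for about two weeks. Keep the cells subconfluent, as it works best on dividing cells, and treat parental cells alongside to confirm the new bottle kills.

If the negative peak persists after the parental cells have died, those cells have kept their resistance and you will need to sort. Once you are above 90 to 95% positive, bank several vials and maintain selection, leaving G418 out for a couple of days before experiments.

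Your last six weeks of data may well be usable too. Gate on reporter-positive cells, recalculate the mCherry/GFP ratio per cell, and check that your positive control responded as before.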